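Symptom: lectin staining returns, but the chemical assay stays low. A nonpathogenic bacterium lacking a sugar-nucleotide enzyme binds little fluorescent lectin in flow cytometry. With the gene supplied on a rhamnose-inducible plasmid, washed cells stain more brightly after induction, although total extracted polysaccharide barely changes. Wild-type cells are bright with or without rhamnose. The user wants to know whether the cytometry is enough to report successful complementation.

Stain the empty-vector mutant after growth in the same rhamnose concentration before reporting complementation. Rhamnose changes the cells' sugar supply as well as expression, and it might restore some surface material without the gene. An already bright wild type would hide this effect.

Grow that control, the complemented mutant and the wild type with and without rhamnose. Wash thoroughly and keep staining and instrument settings identical. For the induced cultures, subtract the empty-vector mutant's median fluorescence from the complemented mutant's. Only that difference can be assigned to the gene.

If the control stays dim while the complemented cells brighten, report complementation. If both brighten equally, switch to the native promoter or a non-sugar inducer. Brightening without induction also counts when the empty-vector cells lack it, since promoters leak.

The low chemical reading does not clear rhamnose, because a sensitive surface probe can detect amounts that bulk assays miss. Nor does the absence of a mapped bypass. Evidence for inducer rescue comes from limited phage assays, so let this control show whether it affects your staining.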